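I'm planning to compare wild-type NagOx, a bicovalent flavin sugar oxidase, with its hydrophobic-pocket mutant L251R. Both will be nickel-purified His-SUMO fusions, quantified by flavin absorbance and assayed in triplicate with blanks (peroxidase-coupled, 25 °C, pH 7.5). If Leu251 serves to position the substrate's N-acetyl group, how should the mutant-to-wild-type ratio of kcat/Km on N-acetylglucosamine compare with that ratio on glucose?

If Leu251 positions the N-acetyl group, replacing it with a larger, charged arginine should remove a favourable contact and obstruct the pocket. Glucose has only a hydroxyl at C2, so it has much less to lose and might gain a hydrogen bond.

A wrong answer despite clean blanks could originate in the enzyme concentration. Flavin absorbance counts bound flavin, and a mutation that disturbed either covalent linkage could change its extinction coefficient or leave some enzyme poorly active. However, a concentration error multiplies the mutant's kcat/Km on both sugars by the same factor, so it cancels when the two ratios are compared. It could distort each ratio individually, but changing their order would require a substrate-selective effect. Comparing the flavin spectra would reveal a gross defect.

A second possibility lies in the rate measurements. Glucose may have a Km too high for saturation, making separate kcat and Km estimates unreliable, while very fast turnover could outrun the peroxidase and compress differences. Neither is likely to erase a large specificity change, because kcat/Km comes from the initial slope at low substrate concentration, where saturation is unnecessary and coupling is least demanding. Rates proportional to oxidase concentration would confirm adequate coupling.

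The mutant-to-wild-type ratio of kcat/Km should therefore be much smaller on N-acetylglucosamine than on glucose. On N-acetylglucosamine it should fall well below one, as a rough estimate by tenfold or considerably more, probably with a raised Km. On glucose it should stay nearer one and could exceed it. That selective loss would support a role for Leu251 in accommodating the N-acetyl group, whereas similar losses on both sugars would indicate general damage to the enzyme.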